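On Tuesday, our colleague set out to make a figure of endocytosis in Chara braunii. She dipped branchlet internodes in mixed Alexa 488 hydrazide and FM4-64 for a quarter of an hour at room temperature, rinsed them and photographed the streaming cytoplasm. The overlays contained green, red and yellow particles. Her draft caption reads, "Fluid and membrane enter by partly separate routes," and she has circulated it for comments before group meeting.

The caption goes beyond what this labelling can show. Her cells were taking up material while the dyes were still crossing the wall. If one dye arrived late, a single route could have produced particles of different colours.

The most useful revision is to load both tracers while endocytosis is stopped. After ten minutes of chilling, she should apply 2 mM Alexa with 10 µM FM4-64 for 45 minutes on ice. Neither should be saved for the warming step. An ice-cold wash of at least ten minutes follows, with a check that no puncta have yet appeared inside. She can then warm the cells for about 40 minutes and score the share of Alexa particles carrying FM4-64 in each.

Her original treatment should be repeated alongside with an identical chase. If green-only particles become rare after cold loading, the caption should describe a probable staining or detection effect. That would not prove wall retention, because exposure time also changed. If they persist, she should extend loading to a plateau and examine detection limits before suggesting separate routes.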